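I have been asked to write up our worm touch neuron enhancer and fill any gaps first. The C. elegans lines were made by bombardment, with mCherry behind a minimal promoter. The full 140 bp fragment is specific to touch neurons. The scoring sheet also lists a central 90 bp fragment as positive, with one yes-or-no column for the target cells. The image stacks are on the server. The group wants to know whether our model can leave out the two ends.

A "yes" on this sheet arises whenever a construct lights the touch neurons, whether specifically or as part of a much wider pattern. So I'll reopen the stacks and score brightness and other neurons separately. If the center matches the full fragment in strength and specificity, I'll be less concerned.

Even then, all we have done is remove the ends. Overwriting them leaves different spacing and junctions, and can extinguish a reporter whose core works perfectly visibly alone. Our model describes the full element, so I need both tests.

That means deleting the left end, the right end and both, then replacing those same stretches while holding the length at 140 bp. If the answers conflict, I'll add another replacement sequence and intermediate native lengths. Silence from each side separately would make a chance repressor site less likely. I'll trust dark worms only across several independent lines with the transformation marker, viewed alongside the full fragment.

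The precedent is too slim to predict the outcome. Meanwhile the ends stay in the model, and my claims stay limited to reporters.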